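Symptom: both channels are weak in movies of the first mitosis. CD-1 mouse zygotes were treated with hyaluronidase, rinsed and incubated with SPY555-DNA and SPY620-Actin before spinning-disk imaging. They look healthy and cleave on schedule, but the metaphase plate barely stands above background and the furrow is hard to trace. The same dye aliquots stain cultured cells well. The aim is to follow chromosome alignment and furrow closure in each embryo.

Such images can arise when zygotes are stained inside the zona pellucida, which hyaluronidase leaves in place. This porous coat seems an unlikely obstacle to small probes, yet labeling is reportedly far stronger once it is gone. Try removal before raising dye concentration or illumination, as both can upset mitosis.

Place a few zygotes in acid Tyrode's, keep them in view, and lift them out as the coat vanishes. Rinse at once through several KSOM drops, pipetting gently. Stain for 90 minutes in 500 µL oil-free KSOM (DNA probe 1:1,000, actin probe 1:2,000) at 37°C in humidified 5% CO₂. Wash into medium with both probes at 1:1,500, mount in it, and then add oil.

Next, redo the exposure test on the stripped embryos. Settings that suited the faint ones may clip the metaphase plate and deliver needless light.

Only one laboratory has described this effect, without quantifying it. Check it by imaging intact and stripped siblings at the same unsaturated settings, and compare cleavage with unstained embryos of both kinds.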